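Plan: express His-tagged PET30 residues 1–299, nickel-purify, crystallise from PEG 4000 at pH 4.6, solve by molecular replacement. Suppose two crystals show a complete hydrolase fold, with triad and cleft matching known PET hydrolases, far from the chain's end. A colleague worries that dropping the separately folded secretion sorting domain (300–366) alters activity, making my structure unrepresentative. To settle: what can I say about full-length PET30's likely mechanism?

The construct ends at residue 299, well away from the triad and cleft, and the hydrolase fold is complete in both crystals. For the deletion to alter the mechanism, residues 300–366 would have to supply a catalytic group, form part of the substrate site or be needed for the core to fold. The structure shows a core that folds and builds its whole active site without them, as expected when the missing piece is a separate domain used for secretion. That domain could modestly affect stability or adsorption to plastic, and hence rates, but the chemistry should be the same.

I can therefore say that full-length PET30 very likely works as a typical PET-degrading serine hydrolase. The polymer binds in the surface cleft, and histidine, supported by aspartate, activates the serine to attack an ester carbonyl. The oxyanion hole stabilises the tetrahedral intermediate, the alcohol fragment leaves, and water hydrolyses the acyl-enzyme to release the acid. I will report this as the mechanism inferred from the catalytic domain, residues 1–299.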